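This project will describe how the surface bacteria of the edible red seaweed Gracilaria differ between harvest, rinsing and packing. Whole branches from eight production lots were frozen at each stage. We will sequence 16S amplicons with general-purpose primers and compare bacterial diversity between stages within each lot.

Swabbing followed by bead beating is customary, but it disrupts algal cells and wastes reads on chloroplasts. We will therefore shake thawed branches for two hours (180 rpm, 25 °C) in sterile phosphate-buffered saline supplemented with 1% BFR Peroxyvir detergent–enzyme mix. A 15-minute spin at 300 × g will remove debris. Bacteria still suspended will be pelleted (4 °C, 10,000 × g, 10 minutes) for bead-free GeneJET Genomic extraction. Because the benefit varies among seaweeds, we will first check chloroplast fractions against swabs in triplicate, then compare stages at equal bacterial read counts.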